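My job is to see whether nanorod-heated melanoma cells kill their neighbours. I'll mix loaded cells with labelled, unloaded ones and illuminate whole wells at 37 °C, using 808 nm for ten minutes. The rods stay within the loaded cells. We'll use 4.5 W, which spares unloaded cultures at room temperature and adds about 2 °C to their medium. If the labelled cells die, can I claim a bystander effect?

Particle transfer is the obvious objection, but these rods stay put.

What bothers me is that “harmless” was defined at one starting temperature and is being applied at another. A push that falls well short of a threshold can cross it from closer up, especially if my measurement misses the peak. My labelled cells sit in the beam too, so I could mistake direct laser damage for a neighbour's influence.

I couldn't make the claim yet. At 37 °C, unloaded cells may bear three- to fivefold less power, probably through lost margin and local heating, and calculating a dose for 39 °C won't reveal that. I'll presume 4.5 W is damaging and titrate pure unloaded cultures at 37 °C, from 0.5 W upward in half-watt steps. Using 24-hour counts and viability against equally warmed dark wells, I'll choose a power below the first loss and run the mixtures there.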